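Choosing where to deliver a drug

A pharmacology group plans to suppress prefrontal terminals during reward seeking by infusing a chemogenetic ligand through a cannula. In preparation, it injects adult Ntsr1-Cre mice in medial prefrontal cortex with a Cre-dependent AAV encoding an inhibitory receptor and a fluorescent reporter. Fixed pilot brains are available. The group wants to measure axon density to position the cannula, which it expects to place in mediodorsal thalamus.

The first requirement is to learn which neurons carry the receptor. Ntsr1-Cre selects layer 6 corticothalamic cells in motor cortex, but prefrontal outcomes are inconsistent among laboratories. GN220 can label a small number of layer 5a cells that project densely to nucleus accumbens, and no layer 6 cells. A line listed as GN209 labels largely layer 6 corticothalamic cells, plus occasional layer 5 cells. A thalamic cannula could therefore miss the labeled pathway. These descriptions rest on few animals, and the role of founder line is untested, so establish the pattern locally.

1. Confirm the exact line from supplier and breeding records.
2. Counterstain the injection site. Calbindin marks layer 2/3, Ctip2 marks layers 5b and 6, and FoxP2 marks layer 6. Layer 5a separates the calbindin and Ctip2 bands. A parvalbumin-poor layer 2/3 identifies prelimbic cortex.
3. Immunostain the reporter to reveal fine axons, and count labeled cells. Sparsely labeled animals may lack visible thalamic fibers.
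4. Survey the whole brain every 300 micrometers, always imaging both accumbens and thalamus. Outline accumbens with calbindin and the ventral tegmental area (VTA) with tyrosine hydroxylase.
5. Calculate density as axon length divided by imaged volume. Compare targets as ratios within each mouse.
6. Inject the same virus into primary motor cortex in separate mice of the same line. A conventional result argues against a defective virus or line.
7. Verify targets by retrograde tracing. Expect about nine in ten accumbens-projecting cells in layers 2/3 and 5a, and nearly all VTA-projecting cells in layers 5b and 6. Markers cannot replace this step, since some accumbens-projecting cells express Ctip2 and many VTA-projecting cells express FoxP2.

Position the cannula only after these checks. If the experiment requires prefrontal layer 6, FoxP2-Cre is the better choice, although it includes some layer 5 cells and reaches VTA as well as thalamus.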